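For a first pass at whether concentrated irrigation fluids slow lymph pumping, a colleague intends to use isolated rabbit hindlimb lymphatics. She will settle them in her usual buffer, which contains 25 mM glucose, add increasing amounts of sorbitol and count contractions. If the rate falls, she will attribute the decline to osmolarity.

**Review.** That attribution would not follow. Sorbitol slows rat diaphragm lymphatics at unchanged osmolarity, and high glucose slows mouse popliteal ones. Rabbit vessels may differ, but both ingredients are suspect.

She should fix glucose at a level that sustains the rate seen near 5 mM and replace sorbitol with mannitol. Next, she should compare vessels with and without mannitol at equal osmolarity and matched times, changing dose or osmolyte if they separate early. She should then run her osmotic series, with salts fixed, inside the period where those groups agree.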